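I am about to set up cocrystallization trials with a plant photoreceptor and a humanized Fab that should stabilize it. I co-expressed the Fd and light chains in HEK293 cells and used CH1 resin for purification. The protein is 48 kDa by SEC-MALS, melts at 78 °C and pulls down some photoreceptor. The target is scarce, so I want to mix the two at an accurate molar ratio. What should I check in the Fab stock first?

Most people would look for both chains on a reducing gel, but a mixture shows both too. Some humanized Fd chains are secreted as disulfide-linked homodimers that resemble Fab in CH1 binding, size and stability, leaving less active protein than absorbance suggests. This happens in CHO cells, and its frequency in HEK293 is not established, so test your stock directly. Obtain a non-reduced intact LC-MS spectrum and compare it with calculated Fd–light, Fd–Fd and light–light masses, including modifications and subtracting 2 Da per disulfide. Set your mixing ratio once pairing is confirmed.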